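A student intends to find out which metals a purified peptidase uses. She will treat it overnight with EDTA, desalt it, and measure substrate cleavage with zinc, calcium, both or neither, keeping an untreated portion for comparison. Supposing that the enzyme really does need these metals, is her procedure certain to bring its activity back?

**What would a hasty reading of failed recovery get wrong?** It would dismiss necessary metals when the chelator might be responsible.

**Doesn't choosing EDTA guarantee success?** No. Zinc plus calcium revives the isolated ColT peptidase domain after overnight EDTA and not after 1,10-phenanthroline, but findings vary between labs, and her peptidase needs its own check.

**What should she do?** She should run both chelators in parallel, with matched solvents and identical metal additions, then adopt one that lets activity rise above its own no-metal baseline.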